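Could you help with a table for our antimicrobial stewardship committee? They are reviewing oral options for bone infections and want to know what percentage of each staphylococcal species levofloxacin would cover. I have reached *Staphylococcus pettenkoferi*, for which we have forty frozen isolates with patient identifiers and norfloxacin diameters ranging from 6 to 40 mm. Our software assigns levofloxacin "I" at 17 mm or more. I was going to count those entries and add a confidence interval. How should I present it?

Verify those entries before counting them, because they may overstate coverage. This species typically gives zones around 36 mm, and levofloxacin-resistant isolates can give 22–25 mm, which your software accepts. Routine quality control would not expose that mismatch.

1. Confirm the species identifications and keep one isolate per patient.

2. Plot the diameters and look for isolates between 17 mm and the main cluster of wide zones. These matter most. Withdraw their inferred categories, using roughly 30 mm as a provisional upper boundary.

3. Measure their levofloxacin minimum inhibitory concentrations (MICs) by broth microdilution. Include isolates below 17 mm, since some resist norfloxacin alone. With so few isolates, I would test them all if you can.

4. Apply EUCAST version 15. An MIC above 1 mg/L is resistant, while one above 0.001 up to 1 mg/L is I, meaning susceptible with increased exposure.

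5. Recheck disagreements with a gradient strip. Sequencing gyrA and parC can add support. Confirmed resistance replaces the software's entry.

6. Check the 30 mm boundary, which is unvalidated and rests on little evidence. If you have MICs for everything, plot them against the zones and place your local trigger near the main cluster's lower edge. The screen's miss rate is the number of resistant isolates that passed divided by all resistant isolates.

7. Calculate coverage as isolates finally classed I divided by all isolates classified, with an exact binomial confidence interval. List any reduced-zone isolates you could not test as "not determined", explain why, and show coverage with them counted each way.

Tell the committee which categories were measured and which were inferred. Most passing screens are correct, but when a patient's bone infection may be treated with levofloxacin, a direct MIC deserves consideration whatever the zone.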